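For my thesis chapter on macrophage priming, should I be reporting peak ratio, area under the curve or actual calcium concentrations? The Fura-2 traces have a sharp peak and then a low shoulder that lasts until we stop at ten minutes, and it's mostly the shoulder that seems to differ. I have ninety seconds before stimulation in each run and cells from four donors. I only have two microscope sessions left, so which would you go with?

I'd make the shoulder your main measure, reported as the mean baseline-subtracted 340/380 ratio over a fixed late window, with peak height as a secondary measure. Area under the curve over that window gives the same information, whereas area over the whole trace mixes the two phases. You don't need concentrations to compare primed and unprimed cells, and calibration would use up microscope time while adding its own error.

Subtract background from each channel before taking the ratio, and use the last 60 seconds before stimulation as each cell's baseline. Choose one window that starts after the peak has clearly ended, perhaps three to ten minutes, and say in the chapter that you chose it after seeing the traces. Report resting ratios too, since priming may shift them. Look at individual cells, because oscillations or a responding minority can average into an apparent plateau.

Check baselines and unstimulated runs for drift, since the two channels can fade unequally and distort a low shoulder. If it matters at that scale, fit D(t) = a·exp(-bt) to the field's average pre-stimulus ratio and multiply each trace by D(0)/D(t) before subtracting baselines. Never fit the final frames, which contain your shoulder. Ninety seconds is short for extrapolating ten minutes, so check that corrected unstimulated traces stay flat and your difference survives varying b within its uncertainty.

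Average cells within each coverslip, then coverslips within each donor, so that your n is four. Plot the paired donor values and give the mean difference with its confidence interval, plus a paired t-test if needed. A two-sided Wilcoxon test cannot reach 0.05 with four pairs.

I'd spend the first session completing any missing pairs and full-length buffer-only controls, or adding a donor, with the settings unchanged. Use the second to test whether the shoulder reflects calcium entry. Stimulate primed and unprimed cells in calcium-free buffer with about 0.5 mM EGTA, then restore your usual calcium once the peak has decayed. A difference that disappears without calcium and returns on add-back supports that explanation.

Calibration is only worth the time if you need to claim a nanomolar value or your ratios come from different optical setups. In that case, measure Rmin and Rmax with ionomycin in EGTA and then high calcium, separately for each condition, and call the results estimates.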